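Can the number of cells in pairs reveal how often cells divide? In developing mouse cortex, sister astrocytes remain side by side long after division has nearly ceased. Pairs part more slowly with age, and some probably never do, so counting them exaggerates late proliferation. The population of any intermediate stage depends on its lifetime as well as on the flow into it.

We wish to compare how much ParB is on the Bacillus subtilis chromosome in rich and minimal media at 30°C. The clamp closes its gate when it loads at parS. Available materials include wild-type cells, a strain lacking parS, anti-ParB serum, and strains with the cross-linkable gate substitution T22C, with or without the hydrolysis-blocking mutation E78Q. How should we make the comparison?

A closed gate is an intermediate, as an astrocyte pair is, and counting either assumes that its lifetime is suitable and constant. With normal hydrolysis, the closed state is probably too brief. T22C cross-linking is barely detectable even with all parS sites present, so both media would seem to support almost no loading.

E78Q resembles the lingering pairs and gives plenty of dimer. It adds a complication that the analogy cannot predict: its gates close largely without parS, and closed clamps collect off DNA. It therefore overstates loading.

Since neither allele makes the cross-link a loading assay, measure association directly in wild-type cells. Perform ChIP-qPCR with the serum, expressing recovery relative to input at each parS site, its flanks and a distant locus. Grow the strain lacking parS in both media for baselines. For totals, integrate background-subtracted ChIP-seq signal across whole enriched regions, ideally with a spike-in, and report relative occupancy.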